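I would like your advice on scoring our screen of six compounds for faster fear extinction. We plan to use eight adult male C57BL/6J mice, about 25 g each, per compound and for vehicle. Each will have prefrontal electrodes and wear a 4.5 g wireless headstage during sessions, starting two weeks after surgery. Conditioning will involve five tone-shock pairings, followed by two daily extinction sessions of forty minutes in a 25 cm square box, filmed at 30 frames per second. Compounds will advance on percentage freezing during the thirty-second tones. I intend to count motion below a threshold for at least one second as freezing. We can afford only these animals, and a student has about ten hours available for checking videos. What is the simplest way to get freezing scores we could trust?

A motion threshold measures stillness, so first consider what besides fear could keep these mice still. The headstage is 4.5/25, or 18%, of body weight, well above the roughly 10% usually considered tolerable. Over forty minutes, a mouse might tire and rest with its head down. That could hide real extinction, while a mild stimulant could look like a hit.

The vehicle group carries the same load, but that cannot rescue scores pushed towards the ceiling or cancel a drug's effect on fatigue. Two weeks of recovery allows healing, but gives no practice with a weight worn only during sessions.

Other worries are smaller. Thirty frames per second easily resolves a one-second bout, and there is no swinging cable to register as movement. A longer minimum bout would not help, because resting also lasts many seconds.

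Could the student sort it out afterwards? Seven groups of eight make 56 mice, and 56 × 80 minutes is 4,480 minutes of video, against 600 available. Checking only tones would reduce that, but a tired mouse can look frozen to a person too. Observer and software could agree and both be wrong.

Since compounds advance on behaviour alone and you have no spare animals, I would leave the headstage off during conditioning and both extinction sessions, and keep your automated one-second rule. You lose the recordings during extinction, but the decision does not depend on them.

Take two precautions. First, have the student score, blind to treatment, one early and one late tone per mouse per day. That is 56 × 4 = 224 clips, or 448 minutes at two minutes each. Set a single threshold on half the mice and check it on the rest. Second, run the same automated score on the thirty seconds before each tone and on the opening baseline, treating a compound as doubtful if it reduces immobility as much there as during tones.

I am fairly confident this will give trustworthy scores, although eight mice per group will reveal only large effects. Distortion from the headstage is a risk rather than a certainty, but you could not reliably correct it afterwards.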